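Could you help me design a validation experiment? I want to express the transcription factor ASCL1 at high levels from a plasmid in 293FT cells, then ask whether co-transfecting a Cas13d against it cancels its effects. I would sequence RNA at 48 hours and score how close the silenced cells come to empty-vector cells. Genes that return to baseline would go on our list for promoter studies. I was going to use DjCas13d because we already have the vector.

Settle the enzyme first, because your score assumes that silencing does little besides removing ASCL1. In 293FT cells two days after transfection, DjCas13d typically perturbs hundreds of other genes when it targets an abundant RNA. An induced gene pushed down that way would look rescued, while other changes would make the rescue seem incomplete. Good rRNA and stable enzyme levels would not rule out either error.

Plan around hfCas13d, which affects far fewer genes for much the same knockdown. That advantage has not appeared uniformly across laboratories, so begin with a pilot.

First, give each enzyme your ASCL1 spacer and, in other wells, a non-targeting spacer, always with its matching direct repeat. Use the ASCL1 dose and transfection method intended for the real experiment, with three replicates or more. Supply untargeted mCherry as an independent gene throughout.

Second, at 48 hours, quantify ASCL1 by qPCR and divide the mCherry signal under targeting by the signal from the same enzyme's control. Stay with hfCas13d if it silences sufficiently and retains at least as much fluorescence as DjCas13d. If it does not, sequence both against their respective controls before considering a change. Fluorescence alone cannot clear DjCas13d.

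Third, run the main experiment with empty vector plus control guide, ASCL1 plus control guide, and ASCL1 plus targeting guide, keeping the enzyme constant. For each gene that ASCL1 clearly changes, calculate this from log expression values:

Fraction cancelled = (ASCL1 control − ASCL1 silenced) ÷ (ASCL1 control − empty vector).

Finally, retest your leading candidates with siRNA, particularly if mCherry dims. Even hfCas13d can move some genes, and it sometimes lowers a reporter when the transgene is extremely abundant.

Clone the spacer into hfCas13d, and reserve promoter work for genes that also return towards baseline with siRNA.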